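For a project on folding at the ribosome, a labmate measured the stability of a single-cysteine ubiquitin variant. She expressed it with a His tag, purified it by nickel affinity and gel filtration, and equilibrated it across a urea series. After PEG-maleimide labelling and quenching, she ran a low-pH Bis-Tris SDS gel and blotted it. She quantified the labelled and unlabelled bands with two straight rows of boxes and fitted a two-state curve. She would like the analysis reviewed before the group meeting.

Straight rows of boxes deserve a second look when a urea series contains peptidyl-tRNA. On low-pH Bis-Tris gels, that species can run faster after incubation at intermediate urea concentrations, despite the SDS. It may then slip out of a fixed box or be mistaken for a cleavage product. In such experiments, an RNase A digest is used to show that the movement depends on the attached tRNA, and the boxes are placed lane by lane.

Her sample, however, is a purified, isolated protein. It carries no tRNA, so this shift is not expected, and an RNase A series would tell her nothing. Each species should run at one height across the gel, and her boxes are suitable.

The analysis can go ahead as she has done it. She should use an exposure within the blot's linear range, subtract background and fit labelled/(labelled + unlabelled) against urea concentration. The unfolding free energy is the fitted denaturant dependence multiplied by the midpoint. Comparing that value with a circular dichroism titration of the same variant is the usual validation of the labelling assay.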